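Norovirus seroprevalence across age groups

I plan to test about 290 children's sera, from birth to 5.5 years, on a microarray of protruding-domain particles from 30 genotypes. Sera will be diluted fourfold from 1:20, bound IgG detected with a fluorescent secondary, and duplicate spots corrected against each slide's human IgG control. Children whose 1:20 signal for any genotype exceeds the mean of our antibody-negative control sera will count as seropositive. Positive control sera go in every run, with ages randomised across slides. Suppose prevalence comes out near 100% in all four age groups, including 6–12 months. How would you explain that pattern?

Every spot on an array gives some fluorescence, even with serum that lacks specific antibody, and nonspecific binding is greatest at a concentrated dilution such as 1:20. Negative sera therefore scatter around their mean. If they resemble your controls, roughly half will exceed that mean on any given antigen.

Your rule then gives each child 30 chances to cross that line. If the spots were independent, the chance of a truly negative child staying below it on all 30 would be about one in a billion. Backgrounds are correlated within a serum, so the real figure will be much less extreme, but most negative children could still be called positive. Duplicate spots, IgG correction and randomisation improve precision and balance without repairing this threshold.

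The first explanation for your pattern is therefore the definition of positivity, which could produce nearly 100% at every age whatever the true exposure. Norovirus infection is common in early childhood, so high prevalence in the oldest children is plausible, as is maternal IgG in the youngest. However, you would expect a dip at around 6–12 months, when maternal antibody has waned and many infants have yet to be infected. Its absence here is not evidence of universal early infection or lasting maternal antibody.

You can probably resolve this from the same scans. Set a cut-off for each genotype well above the negative distribution, using the mean plus three standard deviations as a starting point. Tighten it as needed so that the whole 30-antigen rule gives acceptable specificity on separate negative sera. Use the dilution series to require a titratable signal, for example one still positive at 1:80, and plot titres against age. Only if the 6–12 month group remains nearly all positive under those criteria should you look for a biological explanation.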